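Gaussian process fitting is meant to recover a smooth energy landscape from scattered simulation results. If the user permits only as much noise as sampling produces, leftover discrepancies have to be explained as fine detail, and the landscape acquires bumps that do not exist.

Hidden Markov models are meant to recover lasting behaviours from an animal's track. If the user permits only thin-tailed variation, each freak measurement has to be explained as a new behaviour, and the animal seems restless. Either model, denied the right explanation, overuses the one it has left.

**Exercise.**

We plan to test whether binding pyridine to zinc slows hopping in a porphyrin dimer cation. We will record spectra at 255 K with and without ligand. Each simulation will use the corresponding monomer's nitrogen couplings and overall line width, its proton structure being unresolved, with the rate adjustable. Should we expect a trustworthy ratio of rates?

**Solution.** This model also has one prescribed ingredient and one outlet for any error in it. The width replaces the noise assumption, and the rate replaces the bumps or switches. Real hopping sharpens lines partly by averaging protons, but the simulation can sharpen them only by hopping faster. Both rates are probably too high, if the spectra fit at all. The errors need not be proportional, so the ligand's effect could be misjudged.

Do not accept a good fit with halved nitrogen couplings and unchanged widths as evidence of negligible protons or fast-limit exchange. It probably reflects narrowing and broadening that cancel. Here the repair needs new data as well as a better model. Measure proton couplings by ENDOR with and without pyridine, and exchange the largest explicitly. Refit each monomer's residual width with its protons included, then fit the two rates and take their ratio.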